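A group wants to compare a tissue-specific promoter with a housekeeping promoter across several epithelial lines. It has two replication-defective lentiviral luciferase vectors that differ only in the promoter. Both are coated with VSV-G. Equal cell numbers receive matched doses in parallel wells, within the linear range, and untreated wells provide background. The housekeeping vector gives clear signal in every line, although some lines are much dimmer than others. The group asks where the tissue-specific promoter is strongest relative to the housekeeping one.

The usual approach is to divide test signal by control signal, and its potential flaw is that the control may enter cells by a different route. When glycoproteins are being compared, a line that resists VSV-G can admit another envelope perfectly well, making the ratio misleadingly large. Here both vectors carry VSV-G, so that flaw is absent and the ordinary ratio is appropriate.

To see why, write the background-subtracted light from a well as L = k × D × E × C × P. The factor k covers cell number and light yield, D is dose, E is entry efficiency, C covers the subsequent steps of gene delivery, and P is promoter activity.

Within a line, the vectors share an envelope and therefore share E. They have the same core and reporter, so C and k should also match. Division leaves L_test/L_control = (D_test/D_control) × (P_test/P_control). With matched doses, this is the promoter ratio the group wants. If a line admits VSV-G particles ten times less readily, both readings fall tenfold and their quotient stays put.

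The calculation follows directly.

1. Read both vectors at the same time after transduction, using the same two stocks across the panel.
2. Subtract each line's mean untreated reading from its test and control readings.
3. Use wells within the linear range whose control is clearly above background. The dim lines here qualify, although their ratios may be noisier.
4. Calculate R = L_test/L_control for each independent repeat. Where the test signal is undetected, substitute its detection limit and report an upper bound.
5. Average log10(R) across repeats with detectable signal, show the spread, and rank the lines.

Describe the result as activity relative to the housekeeping promoter, since that promoter's own strength can vary between cell types. No additional envelope is needed to answer this question.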